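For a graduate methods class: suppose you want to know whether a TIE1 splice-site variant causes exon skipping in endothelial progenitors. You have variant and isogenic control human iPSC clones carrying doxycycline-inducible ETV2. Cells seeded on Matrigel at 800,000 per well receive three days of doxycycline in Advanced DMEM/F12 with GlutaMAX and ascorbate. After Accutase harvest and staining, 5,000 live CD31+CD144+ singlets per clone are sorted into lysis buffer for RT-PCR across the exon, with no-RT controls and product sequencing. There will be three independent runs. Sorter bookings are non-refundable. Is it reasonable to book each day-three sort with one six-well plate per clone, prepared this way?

The booking is wasted if a plate cannot supply 5,000 suitable cells on day three, so the first step is to estimate the margin. Six wells at 800,000 cells each give 4.8 million seeded cells per clone, and the target is about 0.1% of that number. As a deliberately pessimistic case, suppose there is no net growth, only a quarter of the cells survive culture and harvest, 5% of those become double positive, and half are lost in staining and sorting. That still leaves 30,000 cells, six times the requirement.

The most plausible route to an empty gate is poor differentiation, since the medium contains no added VEGF and there is no mesoderm induction step. However, forced ETV2 directly activates the endothelial programme and can produce CD31+CD144+ cells from iPSCs within a few days. Advanced DMEM/F12 supplies insulin, transferrin and albumin to support them over that period. Density or clonal differences in induction could lower efficiency, but it would have to collapse almost completely to matter. Accutase generally preserves both markers well enough for sorting.

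The next concern is that the cells might yield an uninformative RT-PCR. TIE1 is expressed early in endothelial differentiation, and 5,000 cells should contain tens of nanograms of RNA, which is ample. A frameshifted product could be depleted by nonsense-mediated decay, which would limit claims about the exact fraction skipped, but decay is usually incomplete and PCR tends to favour the shorter product. The no-RT controls and sequencing address genomic contamination and misidentified bands, while the isogenic control reveals any background skipping.

The risk of losing a booking for lack of cells is low, and none of these concerns justifies a pilot or extra plates. It is reasonable to book the three sorts as planned, with one plate per clone.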